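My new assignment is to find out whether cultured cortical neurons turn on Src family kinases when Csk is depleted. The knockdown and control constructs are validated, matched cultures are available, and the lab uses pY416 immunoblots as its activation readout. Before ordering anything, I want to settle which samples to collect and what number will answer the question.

Where should the change happen? Csk is recruited to the plasma membrane, but some Fyn sits around the nucleus with little Csk nearby. That fraction probably won't respond, so a total lysate could look almost unchanged despite real activation. Dividing by total kinase wouldn't unmix the compartments.

I therefore need membrane-impermeable sulfo-NHS-biotin to tag the outside of chilled, intact neurons. After a glycine quench, I'll extract with Triton X-100 plus protease and phosphatase inhibitors, hold back an input sample, and collect the tagged proteins on streptavidin beads. The kinases only come along as passengers, which means SDS must wait until elution.

Both fractions go on one unsaturated blot in fixed proportions. My number is bead pY416 over input pY416, expressed relative to the paired control and tested against one across independent preparations. I'll also inspect each signal, since activation everywhere could cancel out of the ratio.

Total Src and Fyn on the beads will help me tell extra phosphorylation from extra recruitment. Any conclusion will cover only kinase that remains associated with surface proteins.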